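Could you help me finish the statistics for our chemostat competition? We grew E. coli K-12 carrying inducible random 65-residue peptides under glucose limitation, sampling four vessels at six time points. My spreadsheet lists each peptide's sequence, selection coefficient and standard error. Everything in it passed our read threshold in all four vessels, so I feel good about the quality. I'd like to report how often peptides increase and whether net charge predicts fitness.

I would check relatedness before either calculation. Mutational near-copies can pass your threshold in all four vessels, and one family can account for a fifth of the rows. That would distort both answers and exaggerate your certainty.

1. Calculate pairwise Hamming distances, including the constant flanks.
2. Build single-linkage families, using a cutoff where assignments hold steady, and inspect their sizes.
3. Pick each family's peptide with the lowest standard error.
4. Report significantly increasing picks over total families, with an interval from those counts.
5. Model charge with family as a random effect, then check it using only your picks.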